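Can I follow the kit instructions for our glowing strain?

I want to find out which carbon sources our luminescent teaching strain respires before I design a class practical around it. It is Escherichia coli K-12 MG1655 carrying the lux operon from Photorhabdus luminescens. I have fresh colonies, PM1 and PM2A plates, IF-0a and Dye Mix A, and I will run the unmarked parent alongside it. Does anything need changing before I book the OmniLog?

Yes, you can follow the kit instructions, and nothing needs changing. The name Photorhabdus would matter if that were the organism going into the wells. IF-0a is reported to inhibit its growth and respiration, and the strains tested could not use inorganic nitrogen. Its carbon plates are therefore better run in ammonium-free M9 with a little Casamino Acids.

Your cells, however, are E. coli. The lux operon encodes the enzymes for making light, and it does not bring along the donor's nitrogen requirements or its response to the fluid. Changing the medium would make comparison with other K-12 profiles harder, and unnecessary amino acids could raise the background by supplying carbon.

Prepare both strains in IF-0a with dye, at the density given in Biolog's E. coli protocol. Dispense 100 µL per well, run triplicate plates, and incubate the two strains together. Call a compound positive when its curves consistently rise above the negative control on the same plate. Remind your students that the color shows respiration, which can occur without growth.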